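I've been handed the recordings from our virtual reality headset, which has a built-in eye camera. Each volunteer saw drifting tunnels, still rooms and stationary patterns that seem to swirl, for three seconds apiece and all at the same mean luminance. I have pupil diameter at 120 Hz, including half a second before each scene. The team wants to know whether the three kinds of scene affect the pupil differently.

Trimming the opening second as light reflex would cost me signal. Even at equal luminance, categories can separate by about 350-500 ms, and the swirling patterns may cause a brief constriction whose recovery would pass for dilation. So I'll subtract each trial's baseline and average all three seconds. I'll also fit diameter = a + b × time over roughly 400-650 ms and compare b within volunteers. Those timings rest on little evidence, so I'll check them in headset pilot traces. Before crediting perception, I need similar patterns that don't swirl, matched for contrast and spatial frequency too.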